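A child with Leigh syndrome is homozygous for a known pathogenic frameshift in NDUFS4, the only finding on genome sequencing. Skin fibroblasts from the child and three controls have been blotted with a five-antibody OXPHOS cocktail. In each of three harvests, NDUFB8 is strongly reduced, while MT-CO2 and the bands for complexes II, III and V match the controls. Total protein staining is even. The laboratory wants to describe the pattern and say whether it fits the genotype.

This blot can be read at face value. Normalize each band to the total protein in its lane, divide by the control mean, and compare the child's values with the control range across the harvests. Report reduced abundance of the complex I marker with the other markers preserved, consistent with isolated complex I deficiency.

The same pattern needs more care when the suspected gene encodes part of the mitoribosome. Such a defect threatens every complex with mtDNA-encoded subunits, and MT-CO2 can remain normal in fibroblasts even though complex IV is deficient. In that setting, COX4 and enzyme activity must be checked before complex IV is called spared.

NDUFS4, however, encodes a subunit of complex I itself and has no role in mitochondrial translation. Its loss destabilizes complex I, which explains the weak NDUFB8 band and gives no reason to suspect a concealed translation defect. An extra COX4 blot is unnecessary for this question. The result agrees with the genotype, and the laboratory can write it up as usual.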